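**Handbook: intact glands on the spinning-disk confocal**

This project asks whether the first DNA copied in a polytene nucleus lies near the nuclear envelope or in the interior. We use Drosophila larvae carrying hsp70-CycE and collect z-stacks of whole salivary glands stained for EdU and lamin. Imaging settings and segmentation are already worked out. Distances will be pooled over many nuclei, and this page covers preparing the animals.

1. Collect third instars close to pupation. Their glands have largely finished endocycling but can replicate again. Natural S phases in younger animals would contaminate the measurements.
2. **Warm them for 30 minutes at 35 °C**, confined below the waterline in a moist, ventilated tube. The customary 37 °C delays and scatters S phase entry, probably because cells recover unevenly from blocked transcription. Pooled distances would then mix early and later sites.
3. Rest them at room temperature and dissect 70–90 minutes after warming ends. Entry spans roughly this interval.
4. Give 4 µM EdU in PBS for 7–10 minutes, then fix immediately to keep the labeling window short.
5. Inspect patterns before measuring, since EdU uptake alone does not establish stage. Keep nuclei with bright spots over faint labeling. Signal restricted to thick bands and the chromocenter suggests leftover natural replication.
6. Calibrate each stock at ten-minute intervals from 60 to 100 minutes, beside unheated larvae of equal stage. The temperature advice rests on qualitative evidence, and your timing may differ.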